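## When oxygen limits still leave growth too high

Some metabolic models overpredict growth even when both glucose and oxygen uptake are constrained to measured values. In flux balance analysis of aerobic *Saccharomyces cerevisiae* growth, the models Yeast 4, Yeast 6, Yeast 7 and iAZ900 do this at high glucose-to-oxygen uptake ratios. You still need both constraints, because constraining glucose alone makes predicted growth linear in uptake, whereas measured growth is not. But they do not stop the optimizer from exploiting unrealistic internal routes, and adjusting ATP maintenance does not remove those routes.

## Block mitochondrial aspartate transport

In Yeast 6, Yeast 7 and iAZ900, a high-flux loop through a mitochondrial aspartate transport reaction inflates predicted growth. The reaction as modeled appears to lack literature support. Block only this reaction, leaving the aspartate-glutamate exchanger intact. For Yeast 6 and 7 in COBRApy, use:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

In iAZ900, block the equivalent reaction. With both uptakes constrained, the block gives good correlation with measured growth in all three models. Yeast 4 still overpredicts after the block.

The underlying error may lie elsewhere in the loop, with the block merely interrupting it. The reaction's presence alone does not cause overprediction: Yeast 5, iIN800, iTO977, iMM904 and iMM904bs contain it, yet correlate well using just the two uptake constraints, and blocking it leaves those growth predictions unchanged.

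## Other biomass definitions, media and releases

This behavior holds for aerobic simulations with a standardized medium and the biomass objective from the iFF708 model. It isn't established for the models' own biomass definitions, later releases or anaerobic growth, or across independent growth datasets.

If your setup differs, constrain both uptakes at your highest measured glucose-to-oxygen ratio and maximize growth with the reaction open and then blocked. A drop toward measured growth implicates it.

For unexplained excess growth, a workable way to look for loops is to hold growth at its optimum and minimize total absolute flux. Trace unusually large internal and exchange fluxes, and compare the reactions involved with their proteins' documented functions. Loops aren't established as the general explanation for overprediction in this regime.

## Default constraints

Constrain both glucose and oxygen uptake. In Yeast 6, Yeast 7 and iAZ900, also block this aspartate transport reaction at every uptake ratio before considering any change to ATP maintenance.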